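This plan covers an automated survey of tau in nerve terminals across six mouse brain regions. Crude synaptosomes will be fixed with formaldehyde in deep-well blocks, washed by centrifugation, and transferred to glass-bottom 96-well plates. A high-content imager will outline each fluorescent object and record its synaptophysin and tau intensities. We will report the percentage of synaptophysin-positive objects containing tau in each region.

Double-positive objects arise when one terminal contains both proteins, but also when separate particles adhere and share an outline. Formaldehyde promotes such adhesion in suspension, even when used briefly, chilled and quenched. We will therefore substitute a 10-minute fixation in 2.5 mM EGS crosslinker, stopped with glycine. Positively charged polylysine-coated wells will capture the negatively charged synaptosomes unaided over one hour.

Unfixed samples also aggregate, so each region will be processed immediately with minimal pelleting. Every plate will include differently dyed aliquots combined before processing, and mixed-color objects will flag aggregation before we interpret tau percentages.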